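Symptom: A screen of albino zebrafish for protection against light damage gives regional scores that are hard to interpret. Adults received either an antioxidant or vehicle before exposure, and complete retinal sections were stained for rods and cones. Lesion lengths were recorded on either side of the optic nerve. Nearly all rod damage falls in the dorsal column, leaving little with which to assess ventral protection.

Redefine the halves at the midpoint of the full retinal arc, traced from margin to margin. For each photoreceptor subtype, measure the lesion length on either side of that point and express it as a percentage of the half-arc. Then compare treatments.

The zebrafish nerve head is ventrally placed, so your dorsal column includes ventral tissue, potentially with much of the rod lesion. Normalizing the old columns cannot move that damage back. Albino patterns may differ from pigmented ones, so plot the borders, nerve and midpoint to see how much was misassigned.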